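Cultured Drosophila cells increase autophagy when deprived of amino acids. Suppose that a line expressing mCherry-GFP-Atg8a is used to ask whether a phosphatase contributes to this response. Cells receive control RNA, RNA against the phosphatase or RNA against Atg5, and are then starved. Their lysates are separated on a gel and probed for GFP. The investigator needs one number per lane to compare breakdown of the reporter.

Identify the cleavage product before measuring anything. The familiar 27 kDa GFP readout comes from reporters with one fluorophore. A tandem reporter can shed Atg8a and leave both fluorophores in one piece, as happens in Dictyostelium treated with NH4Cl. If that piece is dismissed as an intermediate, normal and defective cells may both score almost zero. The evidence for this pattern is narrow, so it must be checked in fly cells.

Calculate the fragment sizes, including linkers, and image the membrane from 20 to 100 kDa. Expect the intact reporter near 70 kDa and any joined pair near 54 kDa. The pair should bind antibodies to GFP and mCherry, but not to Atg8a. Next, see which fragments diminish when Atg5 is depleted.

If the pair does, use background-corrected GFP signals to calculate pair / (pair + intact reporter). Include free GFP in both numerator and denominator only if it is present and also depends on Atg5. The result compares identically starved cultures and does not give an absolute degradation rate.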